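When you start doxycycline-dependent lineage labeling at birth in mouse lung, feeding the nursing dam doxycycline chow labels far fewer cells than injecting the pups as well. This is bench experience, with no figure for the size of the gap. Under-labeling can make a lineage's contribution look smaller than it is, so your best bet is to inject the pups and then continue with chow.

Newborns do not eat chow, and one possible explanation is that milk carries too little drug. Another is that a dam newly on chow builds up drug levels too slowly. Injecting the pups helps either way, whereas injecting the dam still depends on milk.

Keep the pregnant dam on ordinary chow. On the day of birth (P0), weigh each pup and inject doxycycline intraperitoneally, once, at 100 mg/kg body weight. The volume in microliters is dose (mg/kg) × weight (g) ÷ concentration (mg/mL). One convenient solution is 10 mg/mL in sterile saline, giving 15 µL for a 1.5 g pup. Use a 30-gauge or finer needle and watch for leakage. Feed the dam chow containing 625 mg doxycycline per kg of food from P0 until collection at P7. Labeling can occur throughout that week, so do not interpret it as a pulse at birth.

Include undosed animals of the same genotype, which should show only rare labeled cells. Measure efficiency as the fraction of driver-expressing cells carrying the reporter. The fraction of labeled cells carrying a fate marker cannot tell you efficiency, because sparse labeling can give the same proportions. If coverage is poor, check injection technique, drug and genotypes, then try repeat dosing first.

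The injection's advantage holds for lung mesenchyme in Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice labeled over the first week. Check before relying on it with other drivers, reporters or tissues. There, start a few dams on doxycycline chow at P0, inject half of each litter with doxycycline and half with vehicle, and compare efficiency at P7, dropping the injection only if chow alone labels about as well.

Maternal chow alone remains right for prenatal induction, but starting earlier is no substitute for postnatal labeling. In the strain above, expect a few percent of labeled lung cells to be endothelial with induction from mid-gestation, and essentially none with induction from birth. Timing is the likely reason, but this is not a like-for-like comparison, because the delivery route and length of exposure also differ and could be responsible.

By default, to label from birth, inject each pup at P0 and keep the dam on doxycycline chow until collection.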